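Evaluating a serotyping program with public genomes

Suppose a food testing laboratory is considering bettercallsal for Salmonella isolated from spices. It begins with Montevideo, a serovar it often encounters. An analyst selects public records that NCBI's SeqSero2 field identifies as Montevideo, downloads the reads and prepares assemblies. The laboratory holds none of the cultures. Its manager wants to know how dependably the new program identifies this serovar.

It is tempting to treat the downloaded names as an answer key. However, SeqSero2 run locally can contradict its own stored calls, often in one consistent direction. A discrepancy of around one in twenty is enough to supply most of a good tool's apparent mistakes. The cause is unknown and the evidence across serovars is limited, so each laboratory must measure its own rate.

**Retype every isolate.** This step matters most. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies. Tabulate these beside the stored name, separating SISTR's antigen, core genome MLST (cgMLST) and overall calls. For all pairs of sources, calculate:

Agreement = matching calls / isolates compared.

**Classify the conflicts.** Arrange them by alternative serovar and affected antigen, with incomplete formulas counted apart. Put aside likely mixtures, recognised by multiple bettercallsal serovars together with SISTR quality warnings. In these, SeqSero2 may pair one strain's O antigen with another's H antigens.

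**Examine the sequences.** Add references, preferably confirmed at the bench, for each alternative observed. Build a tree containing references, disputed isolates and undisputed Montevideo, using fliC or fljB for an H conflict and the rfb cluster for an O conflict. Next, cluster the cgMLST allele profiles, and independently cluster pangenome gene content.

**Decide by group.** Relabel or remove a group when local calls, antigen tree and genome clusters unite against its stored name. Do not use the cgMLST label as a casting vote, because an antigenically different relative may have Montevideo as its nearest reference. When only genome similarity favours a new name, record the group as unresolved, since one serovar may comprise separate lineages.

**Report the limits.** Give figures including and excluding unresolved groups, and request representative cultures for testing with antisera where feasible. Call the result concordance, because bettercallsal's reference names derive from the same database. State that true Montevideo filed under other names was never sampled.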